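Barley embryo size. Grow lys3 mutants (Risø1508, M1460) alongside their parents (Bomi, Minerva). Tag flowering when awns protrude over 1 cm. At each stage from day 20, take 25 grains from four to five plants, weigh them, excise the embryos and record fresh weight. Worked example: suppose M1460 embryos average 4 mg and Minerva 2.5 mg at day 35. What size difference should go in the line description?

M1460 is compared with Minerva because that is its parent, while Risø1508 is compared with Bomi. The difference at day 35 is 4.0 − 2.5 = 1.5 mg per embryo. Dividing by the parental mean gives 1.5/2.5 = 0.60, so the mutant embryos are 60% heavier, or 1.6 times the parental weight.

Awn emergence is only a proxy for fertilisation, so could the mutant embryos simply be older? The tag might be out by a day or two, but scatter among ears affects both lines and tends to average out. It would take a consistent offset between the lines to bias the comparison. By day 35, embryos are past their fastest proportional growth. At a rough gain of a few percent per day, a 60% difference would need a head start of well over a week. That is implausible for a mutant and its parent grown together and each timed from its own flowering date, so the difference stands.

The measurement is fresh weight, and the description should use those words and give the stage. Both means are easily measured on an analytical balance. The grain weights recorded at the same time allow embryo weight to be listed as a percentage of the grain too, but they aren't needed for the absolute comparison. When adding standard errors from the real data, use the four or five plant means, since grains from one plant share a mother and growing conditions.

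For these example values, the line description should read: "M1460 has enlarged embryos. At 35 days after flowering, mean embryo fresh weight is about 60% greater than in its parent Minerva (4.0 versus 2.5 mg; 25 grains from four to five plants per line)."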